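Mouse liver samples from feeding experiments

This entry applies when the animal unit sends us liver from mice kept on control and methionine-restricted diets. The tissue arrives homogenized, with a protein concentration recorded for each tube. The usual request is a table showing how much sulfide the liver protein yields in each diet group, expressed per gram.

1. Take 0.5 mg protein in 50 µL, because a few milligrams overloads the assay.
2. **Add no ascorbate, even if your old protocol lists it.** Release requires only alkali, and ascorbate costs much of the yield in NaOH at 80 °C.
3. Pipette in 100 µL of 0.4 M trisodium phosphate. Replicates agree better than with NaOH.
4. Follow with 50 µL of 0.5 M SDS, which stops protein from sedimenting.
5. **Put in 15 µL of 10% zinc acetate now.** Added after heating, it saves only about a fifth of the signal.
6. Cap and shake for 45 minutes at 95 °C so that release can level off.
7. Collect the trapped sulfide (8,000 g, 2.5 minutes) and rinse three times with phosphate-buffered saline to clear soluble material.
8. Form methylene blue for 30 minutes with 200 µL water and 50 µL of color reagent (70 mM N,N-dimethyl-p-phenylenediamine, 40 mM ferric chloride, 4 M HCl).
9. Measure at 663 nm alongside fully processed blanks, sulfide standards and albumin-spiked homogenate, since liver may alter recovery.
10. Record nmol/mg as alkali-labile sulfur, because ordinary disulfides also respond.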